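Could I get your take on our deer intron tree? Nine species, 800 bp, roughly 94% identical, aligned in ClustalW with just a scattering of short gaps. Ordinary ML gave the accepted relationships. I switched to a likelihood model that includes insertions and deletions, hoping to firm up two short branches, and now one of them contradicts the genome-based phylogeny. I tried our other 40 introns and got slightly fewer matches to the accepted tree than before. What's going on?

Most likely the indel model is reading ClustalW's alignment errors as evidence. ClustalW follows a rough guide tree and squeezes unrelated bases into shared columns. Your new model assumes they are homologous and explains them with false histories. Even at 94% identity with few, short gaps, that can leave it slightly behind ordinary ML, which treats gaps as missing. Keep ordinary ML for relationships, though the indel model may still give better relative branch lengths.

To check, simulate similar introns, strip the gaps and realign with your ClustalW settings. If the indel model wins only on the true alignments, that points to the aligner. For your real intron, try BAli-Phy, which estimates alignment and tree together and is practical for nine sequences. PRANK is quicker but still depends on a guide tree, so see whether the result changes with each competing topology as the guide.

Inspect the gaps supporting that branch too. Mask those in homopolymers or short repeats, where indels recur. Also check whether your model counts each gap position separately, which overweights longer gaps. If so, you can code each indel once as a binary character, though that won't repair misalignment.

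A clean, stable conflict could be real, since incomplete lineage sorting is common on short branches, and a slight drop across 40 introns could be chance. Compare the numbers that improved and worsened with a sign test. To firm up those two branches, I'd combine all 41 substitution-only trees in ASTRAL.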